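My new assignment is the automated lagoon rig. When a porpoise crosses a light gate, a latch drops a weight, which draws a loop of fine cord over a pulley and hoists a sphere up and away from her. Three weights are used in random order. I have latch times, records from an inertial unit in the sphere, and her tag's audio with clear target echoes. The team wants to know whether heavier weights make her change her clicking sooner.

The latch times are temptingly precise, but the weight has to use up that loop and turn the sphere before it goes anywhere. The inertial unit will fire early too, since it feels tightening and turning that barely show in an echo. Worse, heavier weights may finish that stage sooner, giving me a mechanical trend that looks like biology. A lead near 100 ms would rival the whole reaction.

So I need her view of events. I will build an echogram from the envelope after each click, converting delay to range with half the sound speed. Zero goes at the sharp minimum where the sphere's range turns from decreasing to increasing, and I will time interval lengthening from there.

The unit's accelerometer gives me my predictor, which is root-mean-square acceleration without gravity for the half second after its first transient.

For each weight, I should measure the lead and see whether the echo keeps its level and slope meanwhile. If the lightest rounds off the turn, I will report timings from the first slope change as well.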